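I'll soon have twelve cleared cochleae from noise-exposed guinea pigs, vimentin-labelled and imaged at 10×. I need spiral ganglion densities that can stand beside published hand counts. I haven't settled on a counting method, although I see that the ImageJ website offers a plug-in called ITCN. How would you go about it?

To stand beside hand counts, an automatic counter has to reject what a person would reject. One with no minimum signal strength can mistake background texture for objects, even when their size is set correctly.

That is probably why the download you mention overcounts. It reportedly has no threshold box and runs at 0.0, giving about 1.6 times the manual figure. Ears that had lost over a third of their neurons might look normal.

There is a second ITCN, from UC Santa Barbara. Use that one, with the threshold at 0.1. Start with a 17 µm cell diameter and an 8.5 pixel minimum distance, adjusted for your pixel size, and outline Rosenthal's canal in about five mid-modiolar sections per region. Check some areas from each turn against blind hand counts. Should you be stuck with counts at 0.0, multiply by about 0.63 for an approximate whole-cochlea mean, and say so in your methods.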